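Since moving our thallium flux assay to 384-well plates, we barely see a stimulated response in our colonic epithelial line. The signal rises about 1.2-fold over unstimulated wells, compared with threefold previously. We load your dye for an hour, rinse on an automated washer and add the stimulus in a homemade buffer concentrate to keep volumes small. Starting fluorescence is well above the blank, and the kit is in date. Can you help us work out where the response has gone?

My best bet is chloride in your homemade concentrate. Thallium chloride is poorly soluble, so concentrating the stimulus can precipitate the thallium before it reaches the cells. I would check these in order:

1. Look for haze or a white pellet after spinning the concentrate. Remake it with the kit's chloride-free buffer, or use sulfate or gluconate salts, and avoid adjusting the pH with HCl. Confirm that final thallium and stimulus concentrations match your old protocol.

2. The washer may be stripping or damaging cells, even with fluorescence above the blank. Inspect wells before and after washing, then slow the dispense and raise the aspiration pins to leave 10 to 15 µl.

3. A small addition may mix poorly. Try adding 5 µl of a 5X stimulus to 20 µl, dispensing below the surface.

4. Slower plate reading may miss the response as unstimulated wells catch up. Read a few wells every one to two seconds and compare initial slopes.

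To separate these on one plate, compare your original stimulus, at its original dilution, with the concentrate in both hand-washed and machine-washed wells. Recovery with the original stimulus points to precipitation or mixing, and recovery with hand washing points to the washer. If neither helps, run a 96-well plate alongside and titrate seeding density. Collect any precipitate as toxic thallium waste.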